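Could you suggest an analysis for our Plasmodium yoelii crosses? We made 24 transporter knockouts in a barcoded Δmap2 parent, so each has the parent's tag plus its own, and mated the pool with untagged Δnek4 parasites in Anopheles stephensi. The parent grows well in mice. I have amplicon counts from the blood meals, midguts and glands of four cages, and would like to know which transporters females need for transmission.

First test the parent by dividing its tag's reads by parent plus target reads, separately for every cage and stage. A neutral background stays near 50%. Good growth in mice cannot establish neutrality after fertilization: in P. berghei, Δmap2 holds at half in blood but runs lower and erratically in oocysts and sporozoites. That evidence is thin and may not transfer, so let your counts decide. If mosquito shares drop or scatter well beyond your blood replicates, regard transporter hits as provisional and pilot a Δhap2 parent through to the glands.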